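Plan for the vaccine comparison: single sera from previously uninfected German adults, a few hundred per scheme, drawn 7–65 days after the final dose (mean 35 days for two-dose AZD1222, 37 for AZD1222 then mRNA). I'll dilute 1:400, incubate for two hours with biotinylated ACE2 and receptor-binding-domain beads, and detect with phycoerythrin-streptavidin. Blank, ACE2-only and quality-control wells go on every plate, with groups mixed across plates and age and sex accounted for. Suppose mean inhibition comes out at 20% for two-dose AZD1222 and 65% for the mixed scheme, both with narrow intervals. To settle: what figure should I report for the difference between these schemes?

Report that mean ACE2 binding inhibition was 45 percentage points higher with the mixed scheme (65% versus 20% at 1:400), with the confidence interval from the age- and sex-adjusted comparison. Use the difference, since inhibition is a bounded, nonlinear readout and the ratio of 3.25 is not a fold change in titre.

Could sampling time account for some of the gap? Antibodies do rise and fall across days 7–65, but this biases the comparison only if the groups were bled at substantially different stages. They share the same window, and their means are two days apart. With a half-life of roughly one to two months, two days changes antibody concentration by about 2–5%, worth a point or so of inhibition. The mixed group was also bled later, so waning would slightly reduce its lead. The spread of sampling days mainly adds scatter, which the narrow intervals already include.

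The figure therefore stands at 45 percentage points, measured on average five weeks after the final dose.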